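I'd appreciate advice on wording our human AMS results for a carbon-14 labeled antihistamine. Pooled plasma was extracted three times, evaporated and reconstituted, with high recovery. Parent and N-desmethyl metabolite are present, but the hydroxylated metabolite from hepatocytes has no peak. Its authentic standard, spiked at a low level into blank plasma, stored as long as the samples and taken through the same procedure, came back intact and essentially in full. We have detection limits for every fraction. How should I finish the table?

A profile like yours arises by separating the labeled compounds left after preparation and measuring carbon-14 in each fraction. A peak can therefore be missing because little was in the plasma, or because the compound decomposed on the way. The latter matters when a fragile hydroxylated metabolite turns into the N-desmethyl product, which leaves total recovery unchanged.

Your standard survived both storage and the entire workup in plasma, so that explanation does not apply. You can read the profile in the ordinary way, without extra analysis of fresh aliquots for this metabolite.

Use the standard's retention time to locate the relevant fractions, and enter the hydroxylated metabolite as below the detection limit in pooled plasma. State that limit and the pooling interval. Integrate the parent and N-desmethyl peaks, apply your usual recovery correction, and express each as a percentage of plasma radioactivity. The N-desmethyl value needs no allowance for breakdown of the hydroxylated compound. Cite the spiked sample in a footnote and finalize the table.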